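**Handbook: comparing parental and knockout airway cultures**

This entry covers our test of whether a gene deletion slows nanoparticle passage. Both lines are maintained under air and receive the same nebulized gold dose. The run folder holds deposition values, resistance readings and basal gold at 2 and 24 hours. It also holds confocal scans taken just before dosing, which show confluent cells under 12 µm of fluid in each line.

Unequal surface liquid can distort early comparisons by changing particle concentration and travel distance. Here the scans show equal depths, and both lines receive the same mist, so the routine analysis applies.

1. Exclude inserts that fail the resistance criterion, because leaks inflate passage.
2. Divide blank-corrected basal gold by deposited gold, so that small dosing variations do not bias the comparison.
3. Compare lines at each timepoint across independent runs, because inserts from one run share conditions.
4. Report a reproducible gap as a difference in epithelial passage, since exposure was matched.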